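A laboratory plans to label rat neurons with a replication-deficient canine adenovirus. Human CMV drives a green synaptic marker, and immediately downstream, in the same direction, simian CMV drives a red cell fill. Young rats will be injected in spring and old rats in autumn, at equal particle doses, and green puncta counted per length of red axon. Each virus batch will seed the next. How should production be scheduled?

The schedule determines how often the genome is copied, and this genome holds a nonessential gene between two descendants of one ancestral sequence. Direct repeats, even imperfect ones, allow recombination to cut out the middle. Local stretches of identity probably matter more than overall resemblance, and deleted molecules can accumulate as one culture founds another.

The green marker is the middle here, whereas the red fill would persist. An autumn batch could therefore produce red axons with fewer green puncta, and a change in the vector would be reported as synapse loss with age.

In a primate adenoviral vector, human and simian CMV can recombine at only about 61% identity, leaving almost none of the enclosed gene after three passages. The evidence is sparse and does not cover canine vectors or their producer cells, so the same loss is a suspicion to be tested.

The first item on the schedule should be a digest of purified viral DNA beside its plasmid, chosen to release the green gene. A band weakened relative to the backbone would indicate deletion. Better still, replace simian CMV now with an unrelated promoter such as EF1α, keeping the polyadenylation signals different. Then make one batch large enough for both cohorts, verify it by digest, and freeze it in aliquots.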